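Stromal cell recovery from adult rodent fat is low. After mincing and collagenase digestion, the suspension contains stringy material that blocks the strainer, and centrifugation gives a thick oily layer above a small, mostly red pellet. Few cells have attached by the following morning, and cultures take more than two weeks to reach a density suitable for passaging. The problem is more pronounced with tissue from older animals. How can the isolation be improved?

The likeliest problem is uneven digestion, with lysed cells releasing DNA that traps the rest. If DNase clears the strings within minutes, they are DNA; if they persist, they are undigested matrix, which is commoner in older fat.

Mince fresh inguinal fat to a paste and shake at 37°C for 45 to 60 minutes in 1 to 2 mg/ml collagenase I, with calcium, 1% BSA and 50 µg/ml DNase I. If fragments remain, collect the released cells and redigest only the fragments.

Spin at 400 g for five minutes, shake hard to free stromal cells from the floating fat, and spin again. Remove the oil before resuspending and straining at 100 µm.

A red pellet is normal. Plate densely, pooling older animals, and wait 48 hours before washing. If yields stay low, change collagenase lot.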